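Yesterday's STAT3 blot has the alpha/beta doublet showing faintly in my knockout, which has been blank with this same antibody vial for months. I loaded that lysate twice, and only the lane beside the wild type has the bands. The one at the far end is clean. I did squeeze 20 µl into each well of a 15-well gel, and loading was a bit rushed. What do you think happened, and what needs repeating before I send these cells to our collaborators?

That sounds like wild-type lysate spilling into the next well. The same knockout lysate is clean at the far end, whereas contaminated cells or a contaminated tube would give bands in both lanes. Many 15-well mini-gels only hold about 15 µl comfortably, so a rushed 20 µl could easily carry over enough to show the doublet.

I'd repeat just the blot, mainly so you have a clean image to send with the cells. Use the same lysates, load 10 to 12 µl slowly with gel-loading tips, and put a lane of 1x sample buffer between wild type and knockout. Load the wild type last and start the run promptly. If volume is limiting, use more concentrated sample buffer or a 10-well gel. Include a loading control and expose at least as long as yesterday, so that a blank lane is convincing.

If you have a spare pellet from the batch you're shipping, run that alongside. Only if bands appear in a well-separated knockout lane would I make fresh lysate, check the genotype and go back to an early frozen vial. Otherwise, there's no need to reclone or resequence, and the cells can go.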